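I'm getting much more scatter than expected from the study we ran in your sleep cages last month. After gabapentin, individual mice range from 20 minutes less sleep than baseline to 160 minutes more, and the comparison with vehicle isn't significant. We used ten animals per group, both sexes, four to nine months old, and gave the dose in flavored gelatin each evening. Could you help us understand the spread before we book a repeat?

My first suspect is the gelatin, specifically how much each mouse ate and when. Gabapentin is bitter and lasts only a few hours in mice, so an animal that finishes in five minutes gets a good peak, while one that nibbles overnight or buries it gets very little. If you noted leftovers or eating times, plot those against the response. Also check that each portion was made for that mouse's weight, since identical portions could mean nearly twofold differences in mg/kg across your animals.

Next I'd consider sex and age, which affect baseline sleep and drug handling. Plot individual changes by sex, age and weight, though with ten per group only a strong pattern will show.

The third possibility is noise in the baseline or recording, and your vehicle group is the quickest test. If those mice scatter just as widely, look to night-to-night variation or our cages. If they're tight, it points to dosing or drug response. Send us the animal IDs and dosing times, and we can check signal quality, cage position and the hourly traces. A prompt eater should respond within an hour or two, whereas a nibbler should show a late or flat response.

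Before booking, try a small feeding pilot. Train the mice on drug-free gelatin for three to five evenings until they finish within ten minutes, then add gabapentin and time them for several nights, because some refuse it after the first taste. A plasma sample at one hour will show whether exposure is even. If intake stays patchy, try a smaller, sweeter portion, or fall back on gavage after a few days of habituation.

For the repeat, I'd use a narrower age range, three baseline days, and a crossover with three or four days of washout. Choose the first six hours as the primary window in advance, and add EEG in a few mice if you need to distinguish sleep from sedation. Last month's result leaves a useful effect entirely possible.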